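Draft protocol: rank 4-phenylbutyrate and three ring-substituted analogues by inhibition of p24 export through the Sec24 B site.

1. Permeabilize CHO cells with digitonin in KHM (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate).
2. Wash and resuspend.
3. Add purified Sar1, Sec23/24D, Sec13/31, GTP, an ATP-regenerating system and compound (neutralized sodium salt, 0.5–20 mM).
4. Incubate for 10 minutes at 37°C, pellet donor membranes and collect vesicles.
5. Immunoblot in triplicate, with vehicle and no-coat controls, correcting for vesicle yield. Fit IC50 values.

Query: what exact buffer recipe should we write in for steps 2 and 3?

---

What reaches the B site in step 3? The compound does, along with the p24 tail and whatever the wash leaves behind. The site recognizes a hydrophobic C terminus, including its free carboxylate. Phenylbutyrate mimics that with a ring and a carboxylate of its own. Does anything else in the tube look similar? Yes, KHM supplies 114 mM acetate.

Could such a small anion matter? It lacks the ring, so I expect weak binding. But it outnumbers the compound about sixfold at the top dose and over two hundredfold at the bottom. Even weak binding could displace both p24 and drug. Would the controls reveal that? No, the vehicle contains the same acetate, and correcting for vesicle yield cannot restore lost cargo. Simple competition might preserve the ranking, but it could shrink the signal and push weaker analogues beyond the tested range.

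What should replace it? Glutamate and gluconate also carry carboxylates, so I prefer chloride. The swap must begin at the wash, or acetate will travel with the pellet.

Where else could compound or cargo go? Hydrophobic analogues may enter membranes and reduce budding, but the yield correction largely covers that. Leftover digitonin should mostly wash away. Sodium does rise with dose, which is easy to balance.

I consider acetate competition a plausible risk, though I am unsure of its size. For both steps, I would write 20 mM HEPES adjusted to pH 7.2 with KOH, 110 mM KCl and 2 mM MgCl2, with the proteins and nucleotide stocks prepared in acetate-free buffer. In step 3, add NaCl so that compound plus NaCl always totals 20 mM. Before fitting any curves, confirm that this buffer supports coat-dependent p24 budding, since chloride can change its efficiency.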